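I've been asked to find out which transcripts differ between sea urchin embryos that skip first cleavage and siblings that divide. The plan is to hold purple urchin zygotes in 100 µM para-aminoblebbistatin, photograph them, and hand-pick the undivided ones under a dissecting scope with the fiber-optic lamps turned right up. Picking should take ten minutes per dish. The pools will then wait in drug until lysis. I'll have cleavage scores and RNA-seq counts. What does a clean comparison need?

I should keep the sequencing cultures dark and try the picking light on spare embryos first. In this species, 5–7 minutes of intense white fiber-optic light starts arrested embryos constricting with the drug still present, and they can finish dividing. An embryo picked as undivided could therefore be cleaving by lysis, and I'd be sequencing a mislabeled pool.

I'll split the spares, give half a full mock picking session, and leave half in darkness at the same temperature. I'll watch for warming, since nobody has established whether heat or drug inactivation is responsible. Once solvent controls have divided, I'll score both halves together. Deep furrows or completed divisions count as escape, while slight pinching and two nuclei are compatible with arrest.

Escape in both halves sends me back to dose, dissolution and timing. If neither escapes, that picking exposure is usable. If only the lit half escapes, dimmer, cooler picking is worth testing in the same way, but my RNA will come from unexposed aliquots, with cleavage scored on separate samples that I discard.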